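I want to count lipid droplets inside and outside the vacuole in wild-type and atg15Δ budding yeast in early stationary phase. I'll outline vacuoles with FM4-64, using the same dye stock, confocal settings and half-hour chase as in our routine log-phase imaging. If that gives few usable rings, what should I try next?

Most people would suspect spoiled dye, but a stock that serves your routine imaging is unlikely to be the trouble.

Look instead at the waiting time, which you are carrying from vigorous cells to aged and impaired ones. At a single early inspection, anything sluggish is indistinguishable from something that will never happen. Drug-treated Toxoplasma parasites, for instance, can be counted as dead simply because they haven't yet cleared a visible patch of host cells.

Your visible patch is the ring. Dye still in endosomes would leave vacuoles unmarked, and you would undercount the droplets inside them.

So try waiting. FM4-64 arrives much later in early stationary phase: allow wild type about 3 hours. The atg15Δ strain lags further, so test it separately at 3, 4 and 5 hours in its own spent medium. Stagger the pulses so that you count droplets at equal culture age. Clean mutant rings aren't guaranteed, so collect transmitted light images to locate the vacuoles too.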